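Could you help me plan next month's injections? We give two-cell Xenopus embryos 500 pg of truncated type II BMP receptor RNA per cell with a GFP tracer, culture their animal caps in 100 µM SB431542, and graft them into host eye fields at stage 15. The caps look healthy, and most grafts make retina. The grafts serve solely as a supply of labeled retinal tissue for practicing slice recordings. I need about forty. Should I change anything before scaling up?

Keep your recipe and scale it up, judging it by tissue yield and health.

The dose would need more scrutiny if you were attributing retinal fate to BMP inhibition alone. Truncated receptor can suppress Activin/Nodal–Smad2 at amounts that only partly inhibit BMP, and the combined loss promotes retina. You would then titrate against phospho-Smad1/5/8 and phospho-Smad2, stay below the point where Smad2 activity drops, and accept that there might be no selective dose. Your grafts only supply recording material, so there is no attribution to get wrong, and blocking both pathways works in your favor.

1. Run one small batch with the RNA preparation and drug stock you will use next month. Experience with these treatments differs among labs, so rely on the yield you measure.

2. Divide forty by the fraction of grafts that give usable retina, counting host deaths as failures. Plan that many operations, plus spares for slicing losses.

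3. Inject both cells with your usual 500 pg each, plus tracer. Spread the work over several clutches so that one poor batch of eggs cannot ruin it.

4. Cut caps at your usual blastula stage and culture them in 100 µM SB431542. Keep intact siblings alongside for staging.

5. At stage 15, graft healthy, fluorescent caps into the host eye field as before.

6. Raise the hosts to your recording stage and select those with GFP-positive eyes. Section a few to confirm that the labeled tissue is layered retina.

7. If yield slips, check RNA integrity, drug stock and graft placement before altering doses.

Reconsider the recipe if you take it outside frog caps. In adherent human embryonic stem cells, keeping both pathways blocked can repress eye-field genes, so you would first compare eye-field expression and retina formation with and without the Activin/Nodal inhibitor.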